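An electron microscopist who finds antibody fragments attached only to single HIV envelope subunits would naturally assume that they break up the trimer. Yet a more open version of the trimer can carry them intact, so the closed one probably just keeps their site out of reach.

Cytometrists can likewise underestimate the receptor Siglec-1, because sugars on the same cell shield it from one antibody, although another is hardly affected. In each case, a molecule's surroundings influence whether it gets counted.

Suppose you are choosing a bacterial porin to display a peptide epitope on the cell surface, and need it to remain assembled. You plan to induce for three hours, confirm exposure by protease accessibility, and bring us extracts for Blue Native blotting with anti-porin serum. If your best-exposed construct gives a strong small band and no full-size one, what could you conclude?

Your serum would also be comparing molecules in different surroundings. The small species resembles the accessible lone subunit, while the complete porin may, like the closed trimer, shelter the epitopes your insertion leaves intact. You could discard a good carrier.

Conclude only that the complex went undetected. Polyclonals can miss it while showing smaller forms, through masking or insufficient sensitivity. A second antibody helps, as in cytometry, but anti-tag can fail too. Request both probes on duplicate native blots, supply untagged and null controls, and test transport or complementation, preferably at native expression. Call the construct assembly-impaired only if both blots show just smaller species and function supports them.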